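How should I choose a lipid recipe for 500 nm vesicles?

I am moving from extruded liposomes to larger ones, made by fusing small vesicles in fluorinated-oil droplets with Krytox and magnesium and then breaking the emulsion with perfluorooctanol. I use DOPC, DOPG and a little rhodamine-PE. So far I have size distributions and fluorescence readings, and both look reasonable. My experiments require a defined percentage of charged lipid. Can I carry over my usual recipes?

Best answer: Your usual recipes will probably give too much DOPG. Extrusion preserves the ratio, but the droplet route keeps DOPC and rhodamine-PE only around a third as efficiently as DOPG. A modest DOPG fraction can more than double, making the zeta potential more negative even though the size looks right.

Once your size distribution shows no leftover peak below 200 nm, submit a pilot batch and its starting suspension for LC-MS with internal standards. For every lipid, calculate r = (final/initial signal)/(final/initial DOPG signal), using standardized signals. Divide each desired percentage by its r and scale the answers to total 100. That is your new recipe.

Until you have those data, use r = 1 for DOPG and one third for the others. These values come from a single formulation, and the correction has not been validated, so bracket the recipe and analyze the finished vesicles again.

Also avoid calibrating rhodamine fluorescence against your starting liposomes to quantify lipid. You would underestimate DOPG about threefold.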